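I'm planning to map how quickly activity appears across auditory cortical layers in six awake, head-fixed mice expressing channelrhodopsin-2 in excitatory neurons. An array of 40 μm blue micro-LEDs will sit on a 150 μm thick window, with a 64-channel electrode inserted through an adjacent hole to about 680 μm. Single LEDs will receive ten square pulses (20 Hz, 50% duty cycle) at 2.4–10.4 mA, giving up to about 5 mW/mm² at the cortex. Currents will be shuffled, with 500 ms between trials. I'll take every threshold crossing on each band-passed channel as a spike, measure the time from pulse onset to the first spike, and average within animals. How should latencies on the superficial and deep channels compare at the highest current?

A threshold detector responds to any sufficiently fast voltage change, whatever its source. Here, milliampere currents switch abruptly very near electrodes that measure tens of microvolts. Capacitive and inductive coupling can inject a transient at each pulse edge, and band-pass filtering turns that into a spike-like waveform, often with ringing. Light striking the electrode can add a photoelectric transient.

Only a tiny fraction of the drive voltage needs to couple across to exceed threshold, which is likely at 10.4 mA. The glass window does not provide electrical shielding. Because the measurement takes the first crossing, one artefact per pulse is enough to displace every real spike. Shuffling and averaging preserve it, and a mouse without channelrhodopsin would give much the same result.

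Heating is a smaller concern. Brief trains behind a window are unlikely to warm tissue enough to drive spikes within milliseconds of each onset.

As planned, superficial and deep channels will most likely show nearly identical latencies, at roughly zero to one millisecond, reflecting LED switching. Real activity would probably begin superficially after a few milliseconds and appear later at depth, where little blue light arrives, but this analysis would hide that ordering. The remedy is to inspect raw traces, blank or subtract the transients at both pulse edges, and measure latencies from sorted units with plausible waveforms and timing jitter. Rounding the pulse edges can reduce pickup. An opsin-negative or post-mortem recording at the same currents should establish how long the artefact lasts and whether it overlaps the earliest spikes.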